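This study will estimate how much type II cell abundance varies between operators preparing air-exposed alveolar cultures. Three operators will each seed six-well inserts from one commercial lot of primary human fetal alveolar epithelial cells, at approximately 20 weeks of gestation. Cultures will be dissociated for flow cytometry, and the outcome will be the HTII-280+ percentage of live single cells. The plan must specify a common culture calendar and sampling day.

All operators will air-lift on day 14, regardless of when confluence occurs. HTII-280+ cells accumulate after monolayer closure and reach higher numbers submerged, so lifting at closure would likely shrink the population being measured. Submersion will not be extended, because numbers subsequently decline.

Alveolar epithelial cell medium will contain CHIR99021, SB431542, Y-27632, Noggin, FGF-7, FGF-10 and Jagged-1 peptide throughout. After apical medium is withdrawn, cultures will spend seven days in air, a period through which the population persists. We will compare operators using day-21 percentages, treating each insert as one replicate.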